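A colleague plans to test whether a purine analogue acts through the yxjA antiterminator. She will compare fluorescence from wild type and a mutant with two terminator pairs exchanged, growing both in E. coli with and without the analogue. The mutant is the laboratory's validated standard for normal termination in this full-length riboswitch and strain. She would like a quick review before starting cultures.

The design is sound. Exchanging several stem pairs can compromise termination even when complementarity is retained, which matters when a new mutant is assumed to be locked off. Her exact terminator is already known to work in the same complete riboswitch and host, so she needs neither a graded series nor aptamer deletions.

She should use independent cultures, match the solvent, and correct fluorescence for background and cell density. A wild-type response alongside a consistently dim mutant would support action through the antiterminator. She can start the cultures as proposed.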